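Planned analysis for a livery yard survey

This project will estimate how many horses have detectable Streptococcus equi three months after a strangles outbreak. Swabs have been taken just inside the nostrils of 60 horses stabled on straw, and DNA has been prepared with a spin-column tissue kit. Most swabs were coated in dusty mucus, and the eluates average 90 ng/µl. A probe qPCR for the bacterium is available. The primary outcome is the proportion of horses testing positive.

Dusty mucus and DNA-rich eluates suggest that inhibition may have survived purification, making undiluted negatives unreliable. Each extract will therefore also be assayed at 1:10, with specific amplification at either concentration counted. Removing over 3.3 cycles of delay more than repays the lost template. Detections can rise severalfold in sheep, but horses and probe assays may differ, so we will tally the positives unique to each concentration before choosing one. Nostril results will describe shedding only, and negative horses will need deeper sampling, from the nasopharynx or guttural pouches, to assess carriage.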